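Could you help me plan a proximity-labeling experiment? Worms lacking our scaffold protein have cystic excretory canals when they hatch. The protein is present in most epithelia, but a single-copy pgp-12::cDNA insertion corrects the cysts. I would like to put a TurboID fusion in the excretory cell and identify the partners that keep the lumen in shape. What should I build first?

Build a reporter from your rescue promoter first, because your partner search depends on choosing the right cell. Both pgp-12 and glt-3 reporters show expression elsewhere in embryos, when canals start growing. Your rescue fits autonomy but leaves other tissues in play. Nobody can size that risk from the qualitative evidence, and your insertion may behave differently.

1. Image the single-copy reporter in whole embryos, from the cell's birth to hatching.
2. If other cells express it, repeat the rescue using the 785 bp upstream of the T28H11.8 start codon, checking that pattern too. Success supports your choice of cell. Failure is ambiguous, since this driver may start after lumen initiation.
3. Test necessity by driving ZIF-1 from the validated promoter in a strain with the endogenous scaffold tagged with ZF1. Confirm that neighboring cells keep the protein.
4. Include driver-only and tag-only, no-driver controls. Native ZIF-1 clears tagged proteins from the early soma, so use zif-1(gk117) if the scaffold is needed there.

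Begin labeling once these tests support the excretory cell.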